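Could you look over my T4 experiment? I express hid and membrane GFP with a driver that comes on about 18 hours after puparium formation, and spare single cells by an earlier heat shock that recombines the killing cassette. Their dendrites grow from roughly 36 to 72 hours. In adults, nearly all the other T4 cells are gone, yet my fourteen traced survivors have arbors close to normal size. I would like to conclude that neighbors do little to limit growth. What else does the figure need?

Your driver starts only 18 hours before growth, and removal can take days. Provisionally expect half the neighbors' membrane signal to remain at 72 hours, though evidence for that figure is thin. Add a driver starting near puparium formation, and image both at 36, 54 and 72 hours. Calculate R = mean GFP / mean neuropil counterstain at matched locations, then loss = 1 − mean R(ablated) / mean R(stage-matched controls). However alike the adults look, choose the driver leaving least during growth, provided layers and inputs remain intact. Larger arbors after earlier removal would suggest that lingering neighbors masked the effect.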